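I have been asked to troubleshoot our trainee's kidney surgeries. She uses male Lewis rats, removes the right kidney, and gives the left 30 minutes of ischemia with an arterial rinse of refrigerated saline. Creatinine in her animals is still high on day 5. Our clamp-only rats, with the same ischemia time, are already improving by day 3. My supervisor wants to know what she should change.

Blaming her hands could be the wrong verdict. Cold saline itself can damage kidneys more, and for longer, than a mild warm clamp. Using it at 15 °C probably won't help, because the fluid matters more than the temperature. I'll have her randomize rats to saline or histidine-tryptophan-ketoglutarate preservation solution, both at 4 °C, keeping surgery identical. I'll include clamp-only and repair-without-flush controls and follow creatinine through day 5. Better recovery with preservation solution would implicate saline. The evidence is slim and mixed across labs, so I need this check in our strain.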